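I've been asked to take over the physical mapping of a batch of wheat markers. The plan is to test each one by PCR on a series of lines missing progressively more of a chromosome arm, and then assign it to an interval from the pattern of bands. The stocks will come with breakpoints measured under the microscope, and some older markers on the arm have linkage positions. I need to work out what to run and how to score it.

My first job is to see whether marker losses nest in breakpoint order across these stocks. I'll run about ten mapped, arm-specific markers, weighted towards the distal end, with a euploid, a line lacking the arm and a DNA quality control. Anything missing from a supposedly smaller deletion should be missing from every larger one.

I can't simply trust the labels and call each band proximal. Wheat line 1AL6, nominally broken at 0.56, keeps some markers from the bin beyond 0.61 that 1AL3 lacks. How far this extends to other lines is unsettled, so I need evidence for mine.

If my lines nest, I'll use ordinary scoring. If a pair conflicts, that won't tell me which is wrong, so I'll compare both with the linkage order before using either as a boundary.

If the arm is 1AL, the choice is already clear. I'll use 1AL1 and 1AL3, reading presence in both as centromere–0.17, in 1AL3 only as 0.17–0.61, and in neither as 0.61–1.00, with 1AL6 supplementary. The mapped markers go on my first plate.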